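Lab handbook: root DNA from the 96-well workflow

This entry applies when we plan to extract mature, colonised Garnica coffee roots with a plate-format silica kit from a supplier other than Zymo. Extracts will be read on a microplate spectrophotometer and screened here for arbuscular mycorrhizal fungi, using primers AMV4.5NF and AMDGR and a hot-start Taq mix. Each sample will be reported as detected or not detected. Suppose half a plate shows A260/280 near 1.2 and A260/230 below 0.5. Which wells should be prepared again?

Decide after amplification. With the Zymo Quick-DNA Fecal/Soil kit, these roots produce the expected band at ratios of roughly 1.1 and 0.3. That success has not been established for our kit and mix, but if they behave similarly, repeating wells on absorbance alone would waste working DNA.

1. Send wells with good ratios straight to PCR, since nothing calls them into question.
2. Prepare each remaining extract undiluted and at 1:10, 1:50 and 1:250. A range is needed because dilution thins out target as well as inhibitors.
3. Run each level with and without a spike of amplifiable target DNA, so that inhibition becomes visible.
4. Start from 2 µL of template in 25 µL, with 1 µM of each primer. After enzyme activation, run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
5. Require a positive spike-only well and a blank no-template well, because failed reagents or contamination would mislead you.
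6. Retain any extract giving an unspiked band near 300 bp, and use that dilution. Sequence one band, since size alone does not prove identity.
7. Where there is no unspiked band and the spike is suppressed, purify or re-extract to remove the inhibition. Try a higher dilution first only if 1:250 also suppresses it.
8. Where only spiked wells amplify and even neat extract causes no suppression, check colonisation and re-extract, because target is scarce or missing.

A new student asks, "Does anyone actually know why such dirty-looking DNA can work?"

The reason is not settled. One possibility is that the contaminants in the Zymo extracts barely hinder Taq after dilution, but that is a guess. You can learn whether our extracts work without knowing why, so run the series and prepare again only the wells that fail it.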